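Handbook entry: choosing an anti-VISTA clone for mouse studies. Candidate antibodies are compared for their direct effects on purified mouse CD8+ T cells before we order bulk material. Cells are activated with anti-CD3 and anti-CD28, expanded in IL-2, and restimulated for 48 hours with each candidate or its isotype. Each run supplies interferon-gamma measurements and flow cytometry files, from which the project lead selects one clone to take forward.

1. **Reseed at 3 × 10⁶ live cells/mL or above after every wash and split.** This step matters most. Divide the live count by 3 × 10⁶ for the maximum volume in mL, so that 24 million cells receive up to 8 mL. Customary splits to 0.5–1 × 10⁶/mL remove surface VISTA within a day and can make good clones look inactive. Dense cells keep it for at least three days.

2. **Calibrate before the first screen.** Try 0.5, 1, 2, 3 and 5 × 10⁶/mL in the assay vessel, staining before seeding, at 24 hours and at 48 hours. Adopt the lowest density that preserves both VISTA and viability. The starting figure reflects one laboratory's experience and is not established for CD4+ or human cells.

3. **Use 96-well plates.** The effect is known in this format, and 200 µL per well is a sensible initial volume. In larger vessels, also aim for about 2 × 10⁶ cells/cm², calculated as concentration × volume ÷ growth area. This is a precaution, since either contact or soluble factors could be responsible.

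4. **Feed without increasing the volume.** Crowded blasts use up medium rapidly. Check color and viability daily, and replace part of the medium equally across groups so that cytokine readings remain comparable.

5. **Keep every group equally dense during treatment.** Expression can fall within hours. If a readout requires sparse cells, dilute at the last moment and shorten the incubation.

6. **Stain untreated companion wells at the start and finish.** Candidate antibodies may mask the detection epitope. Define background with knockout cells or an isotype.

7. **Rank clones only from runs in which the target was present.** Compare each clone with its isotype. If untreated cells were negative, review the seeding records and repeat the run. Do not assume that activation explains the loss, because activated cells can express VISTA for over two weeks.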